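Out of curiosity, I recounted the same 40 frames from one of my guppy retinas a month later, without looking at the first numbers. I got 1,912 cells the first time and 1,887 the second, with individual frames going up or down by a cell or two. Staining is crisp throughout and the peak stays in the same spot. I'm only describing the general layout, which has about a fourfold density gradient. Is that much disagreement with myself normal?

Yes, that's normal, and very good repeatability. The difference is 25 cells, or about 1.3%, and a cell or two per frame is what you'd expect from borderline calls at the frame edges or the occasional ambiguous profile.

It's tiny beside a fourfold gradient, and with crisp staining and a peak that stays put, it has no bearing on the layout you're describing. Keep your original counts and carry on, as there's no need to recount the rest.

It's worth a sentence in your methods, such as "A blind recount of 40 frames by the same observer one month later differed from the original total by 1.3%."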